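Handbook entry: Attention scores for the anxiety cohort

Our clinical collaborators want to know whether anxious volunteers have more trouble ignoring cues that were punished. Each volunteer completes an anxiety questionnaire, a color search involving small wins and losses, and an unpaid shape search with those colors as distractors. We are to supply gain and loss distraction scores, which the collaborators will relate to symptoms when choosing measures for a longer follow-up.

1. Audit the payoffs before producing scores. For each color, subtract the expected payoff of missing from that of answering correctly. A 10¢ charge that replaces a 25¢ fine gives +15¢. A correlation with anxiety could then concern reward learning, and rescoring cannot separate the two.

2. Attach the punishment to success. This step matters most. Correct loss responses yield −10¢ with probability 0.8 and +10¢ with probability 0.2. Swap the probabilities for gain. Neutral responses, and errors and timeouts on any color, yield nothing. Attending to the loss color now costs 6¢ on average.

3. Keep instructions minimal. Mention only that money may be gained or lost, and expect volunteers to go on answering most loss trials. Use a $10 stake, 600 trials and counterbalanced colors. Pilot an 800 ms limit, reviewing accuracy and timeouts by color and block, since anxious volunteers may behave differently.

4. Match successful selections. On each trial, present the color with the lowest running total of correct responses, resolving ties by chance. Otherwise, a low score might just mean less practice.

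5. Score against the trained neutral color. Include gain, loss, neutral and no-trained-color test trials, then subtract neutral response time from gain and loss response times. This controls for capture caused by target history alone.

6. Validate the group pattern. Check that gain captures attention, test gain against loss, and obtain a Bayes factor for loss versus neutral. A few dozen people barely suffice for these small effects. Correlations need more, along with a check of score reliability.

7. Look for strategic skipping. Ask why volunteers won or lost, and label anyone mentioning color as aware, probably about half. Test awareness against distractor condition, because skipping predicts loss capture especially in that group. Seeing neither capture nor an interaction counts against skipping without ruling it out.

8. Send the limits with the scores. They do not extend to threats such as shock, which can produce capture, and a zero score leaves suppression undecided.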